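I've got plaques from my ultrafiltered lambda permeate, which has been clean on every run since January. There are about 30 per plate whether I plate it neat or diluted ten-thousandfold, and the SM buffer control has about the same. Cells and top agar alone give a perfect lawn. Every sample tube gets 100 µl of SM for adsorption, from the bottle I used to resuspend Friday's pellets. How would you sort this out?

Your SM is almost certainly contaminated with phage, probably lambda from Friday's pellets. Every tube gets the same 100 µl, which explains why the count ignores dilution, and the clean lawn clears the cells and top agar. That puts the bottle at about 300 PFU/ml, with nothing to suggest the ultrafilter has failed.

Set the bottle aside, along with any dilutions made from it. Clean the bench and pipette barrels with fresh 10% bleach followed by water, and switch to filter tips. Then plate old SM, fresh sterile SM, cells alone, and permeate both neat and diluted using only fresh SM. Add a known lambda dilution as a positive control, handling it last.

I would expect plaques only from the old SM and the positive control, in which case autoclave and discard the bottle. If fresh SM also gives plaques, check the tubes and the pipette used to dispense it. If the permeate gives plaques that now fall with dilution, collect a new sample in a sterile vessel before testing the membrane's integrity.

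Repeat any low-titre assays done with that bottle since Friday, and plaque-purify any other phage stocks it touched before amplifying them. Single-use SM aliquots, with a separate supply for pellets, should prevent a repeat.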